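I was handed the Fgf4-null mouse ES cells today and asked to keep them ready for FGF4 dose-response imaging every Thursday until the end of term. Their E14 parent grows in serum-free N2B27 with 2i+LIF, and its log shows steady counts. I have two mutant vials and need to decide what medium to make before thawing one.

My first thought was one bottle for both, since MEK is inhibited anyway. But these knockouts can slow drastically over long periods in serum-free 2i+LIF, and I need them all term. I'll thaw onto fibronectin and maintain them in 2i+LIF with 10% fetal bovine serum. Cells for imaging will go serum-free by Wednesday morning, at least a full day ahead, so that serum signals don't muddy the response. The evidence is only one lab's experience, so I'll log counts at each split to see how ours behave.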